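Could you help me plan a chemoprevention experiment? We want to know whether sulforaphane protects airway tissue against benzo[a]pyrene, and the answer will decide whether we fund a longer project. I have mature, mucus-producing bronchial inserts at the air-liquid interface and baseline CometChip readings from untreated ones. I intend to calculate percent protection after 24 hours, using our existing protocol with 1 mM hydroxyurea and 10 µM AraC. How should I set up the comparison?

A quick protection figure would rest on a shrunken denominator. Your inhibitor concentrations suit monolayers, but they raise vehicle damage in differentiated tissue, leaving little benzo[a]pyrene response for sulforaphane to reduce.

Establish that response first. Try basal hydroxyurea at 0, 0.125, 0.25, 0.5 and 1 mM, keeping a 100:1 molar ratio to AraC. At each level, apply vehicle or 0.57 µg/cm² benzo[a]pyrene apically for 24 hours. Select a pair giving clear separation, no cytotoxicity and controls no higher than 20–30% tail DNA. The likely choice is 0.25 mM with 2.5 µM, although support for it is limited and your donor may differ.

Then run vehicle, benzo[a]pyrene, sulforaphane and the combination, each with and without that pair. Within the inhibitor arm, calculate:

Protection (%) = 100 × [1 − (combination − sulforaphane)/(benzo[a]pyrene − vehicle)].

Use each insert's median tail DNA as one observation, and check lactate dehydrogenase release and barrier resistance. Because slower repair incision would also reduce trapped breaks, confirm apparent protection by measuring adducts directly before committing the funds.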